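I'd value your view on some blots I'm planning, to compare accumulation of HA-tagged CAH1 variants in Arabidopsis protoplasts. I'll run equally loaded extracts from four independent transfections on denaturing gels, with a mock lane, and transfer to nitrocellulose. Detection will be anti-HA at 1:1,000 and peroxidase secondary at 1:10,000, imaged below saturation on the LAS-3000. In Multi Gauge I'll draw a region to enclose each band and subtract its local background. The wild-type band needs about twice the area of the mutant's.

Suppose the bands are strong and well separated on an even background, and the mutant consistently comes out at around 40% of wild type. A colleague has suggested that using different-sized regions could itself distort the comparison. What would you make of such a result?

The effect of region size depends on what is being measured. Background-subtracted integrated intensity is the sum of all pixels in the region, minus the background per pixel multiplied by the area. Once the whole band is enclosed, extra empty pixels add a little noise but, on average, no signal. A broader band needs a larger region, and forcing it into the mutant's smaller box would discard real signal.

The colleague's concern would apply if the background were misestimated, since that error grows with area. It would have to be very large here. If the true signals were equal, a leftover background proportional to area would push the mutant-to-wild-type ratio towards 50% with a twofold area difference, and could not reach 40% even if it swamped both bands. A smaller error could shift the ratio slightly, but strong, separated bands on an even background leave little room for that. Roughly, residual background amounting to 5% of the wild-type reading would move the ratio by only about half a percentage point.

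Using mean intensity per unit area would be a different matter, because it would understate the broader band by about twofold. That is avoided simply by exporting the background-subtracted total from Multi Gauge. The greater width of the wild-type band is not suspicious in itself, since CAH1 is glycosylated and a mixture of glycoforms can spread the signal.

The result should therefore be taken at face value: the mutant accumulates to about 40% of the wild-type level in these extracts. Equal loading, unsaturated imaging, the mock lane and consistency across four transfections support that reading, although it does not distinguish lower synthesis from faster degradation or secretion. The regions should remain fitted to the whole bands. Remeasuring one blot with the larger box on both bands should give the colleague essentially the same ratio.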